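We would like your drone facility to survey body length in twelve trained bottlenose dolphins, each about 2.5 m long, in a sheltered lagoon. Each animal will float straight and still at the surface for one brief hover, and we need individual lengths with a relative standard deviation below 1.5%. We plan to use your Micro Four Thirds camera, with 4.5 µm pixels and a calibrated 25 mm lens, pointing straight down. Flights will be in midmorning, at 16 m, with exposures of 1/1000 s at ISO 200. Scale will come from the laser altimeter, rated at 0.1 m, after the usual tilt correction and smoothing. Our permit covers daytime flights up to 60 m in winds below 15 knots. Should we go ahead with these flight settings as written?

On paper, these settings pass. At 16 m, each pixel covers 4.5 µm × 16 m / 25 mm = 2.88 mm. If I allow three pixels of error in marking a length, that contributes 8.64/2500 = 0.35%, and the altimeter contributes 0.1/16 = 0.63%.

I would normally worry about arching and submergence, but these animals will lie straight at the surface. The lens is calibrated, and even drifting at 1 m/s gives only 1 m/s × 0.001 s = 1 mm of blur. Midmorning sun over sheltered water should keep most glare away from the centre of the frame.

I am less comfortable with the 0.1 m, which is a rating rather than a measurement over this lagoon. Calm water can reflect a laser away from its receiver, and clear water can give returns from below the surface. Tilt correction fixes neither, and smoothing cannot remove an error that lasts throughout a brief hover. With one hover per animal, that error would pass straight into its length while the trace looked clean. At 16 m, just 0.015 × 16 = 0.24 m uses up your whole allowance.

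I can reduce that dependence for free by trading spare resolution for height. At 40 m, a pixel covers 4.5 µm × 40 m / 25 mm = 7.2 mm, so marking contributes 21.6/2500 = 0.86%. If the rating holds, height contributes 0.1/40 = 0.25%, giving √(0.86² + 0.25²) = 0.90% overall.

If the real error were, say, 0.3 m, it would contribute 0.3/40 = 0.75%, giving √(0.86² + 0.75²) = 1.14%, which still passes. At 16 m, it would fail on its own, at 0.3/16 = 1.9%. Climbing to your 60 m limit goes too far, since marking alone would cost 0.86% × 60/40 = 1.3%.

So I would fly at about 40 m and keep the other settings, expecting a relative standard deviation near 1%. I am fairly confident of that, though I don't know that 16 m would fail. Beforehand, make several separate hovers over a floating pole of known length to confirm the laser's returns and your precision at that height.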